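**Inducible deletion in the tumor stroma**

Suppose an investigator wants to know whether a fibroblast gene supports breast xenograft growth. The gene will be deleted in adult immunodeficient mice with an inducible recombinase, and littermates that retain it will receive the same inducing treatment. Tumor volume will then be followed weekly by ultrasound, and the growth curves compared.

However precise the deletion and imaging, the curves describe the gene's contribution only where the cells were placed. Host effects on breast xenografts can depend on that choice. For MDA-MB-231, the absence of stromal integrin α11 reduces growth in the mammary fat pad but has no detectable effect subcutaneously. Differences among Rag1-null strains run the other way, appearing in the flank and escaping detection in the fat pad. These patterns do not predict which site will reveal a newly tested gene.

The design should therefore cross deletion status with site. Allocate separate, age-matched females of each genotype to the flank or fourth mammary fat pad. Hold induction schedule, cell preparation, dose, implantation procedure and analgesia constant across all four groups. At the endpoint, confirm placement and weigh the excised tumors.

Test the deletion-by-site interaction directly, since significance at one site and its absence at the other does not establish that the effects differ. Present an estimate and confidence interval for each location, and confine any negative finding to that location.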